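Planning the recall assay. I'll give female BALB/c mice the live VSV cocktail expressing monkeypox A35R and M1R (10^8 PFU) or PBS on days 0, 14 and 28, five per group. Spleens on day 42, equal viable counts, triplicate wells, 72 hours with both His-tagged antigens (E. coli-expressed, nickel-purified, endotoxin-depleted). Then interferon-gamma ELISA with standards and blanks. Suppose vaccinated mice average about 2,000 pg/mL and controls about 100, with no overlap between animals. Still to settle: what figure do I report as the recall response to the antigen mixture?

The difference between groups is about 1,900 pg/mL, or twentyfold. If calling that recall proved wrong despite good standards, blanks and PBS controls, the cause would have to be something that raises interferon-gamma specifically in vaccinated spleens without recognition of A35R or M1R.

One candidate is continuing secretion by cells activated by the live vector. PBS mice cannot reveal this, and no unstimulated wells are listed. To explain the result, however, spontaneous release would have to approach 2,000 pg/mL. VSV is cleared quickly, particularly after repeated doses, and the spleens are taken fourteen days after the last one. Innate activation should have largely subsided, and memory T cells secrete little without antigen. A rough expectation is tens to perhaps a few hundred pg/mL, which would trim the estimate without overturning it.

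The other candidate is bacterial material in the antigen preparations, which could stimulate vector-experienced cells more strongly than naive ones. However, the proteins are endotoxin-depleted, and the low PBS response argues against much innate stimulation. The mice were also immunised with virally expressed antigens, so they were not primed against E. coli contaminants. A twentyfold difference from this source is unlikely.

The figure to report is about 1,900 pg/mL above PBS controls, alongside the group means of 2,000 and 100 pg/mL and the five individual mouse values per group. It most likely reflects recall to the mixture, although it cannot be divided between A35R and M1R. Since the assay is still being planned, medium-only wells for each spleen are worth including. They would allow the conventional stimulated-minus-unstimulated value to be reported, which should be close to this figure.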